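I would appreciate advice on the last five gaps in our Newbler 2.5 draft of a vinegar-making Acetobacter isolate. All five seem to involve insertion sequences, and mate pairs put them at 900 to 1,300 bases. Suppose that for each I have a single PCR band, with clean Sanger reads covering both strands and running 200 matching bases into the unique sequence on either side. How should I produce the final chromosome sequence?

Splice in the Sanger consensus sequences in the normal way. Special handling is needed when you borrow a collapsed repeat contig from a Newbler 2.5 assembly as your bridge, since its tip may belong beside a different copy. Your fills would each be read from one amplicon that extends from unique flank to unique flank. They therefore come from the very locus you are closing, and there is no borrowed tip to trace or remove.

Assemble the traces for each product after routine removal of poor-quality ends. Align the consensus with its scaffold, and require continuous agreement through the unique sequence on both sides, in the correct orientation. Replace everything between those two anchors with the amplicon sequence, so that the shared bases appear only once.

As with any closure, confirm that the consensus length matches the band, that the fill is consistent with the mate-pair estimate, and that pairs map properly over both junctions. Then enter the five fills as sequenced and send the chromosome for annotation.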